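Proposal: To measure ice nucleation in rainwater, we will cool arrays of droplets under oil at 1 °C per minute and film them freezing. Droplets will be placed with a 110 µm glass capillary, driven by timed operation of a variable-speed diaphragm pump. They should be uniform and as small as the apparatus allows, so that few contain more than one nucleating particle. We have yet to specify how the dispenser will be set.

Review: The unspecified step involves a source that needs time to gather strength, acting on something that gives way only above a threshold. In that combination, less force need not mean a smaller repeatable output. A strong source probably crosses the threshold promptly on every attempt, whereas a weak one crosses it haphazardly unless left on for longer.

For you, these are the accelerating pump and the curved water surface at the capillary's mouth. Choosing a slow pump speed for delicacy would leave you with droplets of about double the attainable volume. Each would carry twice as many particles on average, and the most active would mask the rest.

I suggest specifying maximum pressure, pulses of no more than 10 ms, and an unrestricted capillary. That combination gives the smallest repeatable drops, around 25 nL, though this is a starting figure from one apparatus. Hold the pressure fixed, reduce the duration by 1–2 ms per trial, and adopt the last setting before misses or a sharp rise in scatter. Verify it on fresh rainwater droplets, and budget for a volume standard deviation near 15%.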